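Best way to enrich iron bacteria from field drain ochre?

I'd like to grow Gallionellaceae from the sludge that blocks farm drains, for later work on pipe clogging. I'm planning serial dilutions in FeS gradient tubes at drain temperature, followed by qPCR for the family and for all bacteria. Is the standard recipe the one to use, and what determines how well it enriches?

Try a second design alongside it. Set the FeS plug at a slant on one side of a plain agarose base, leaving an exposed shelf, and cover both with liquid medium matched to your drain water. From Gallionellaceae-rich warm spring mats, this yields a large majority at high dilution, versus less than a tenth under semisolid medium. For drains it needs checking.

As for why, uninoculated shelves have oxygen and Fe(II) near spring levels. The semisolid oxide band has little of either, and a flat plug under liquid has almost no surface oxygen. The shelf probably outperforms the flat plug by giving settled cells oxygen. It might instead separate them from sulfide that inhibits them or feeds rivals. You would build the same tube in either case.

Put identical dilutions into duplicate shelf and semisolid tubes, with equal medium and volume, plus blanks. After 14 days, compare whole-tube Gallionellaceae copies and shares, accepting only copies well above the inoculum as growth. This won't reveal the mechanism. Adopt the shelf if its lead exceeds the scatter between duplicates, and otherwise stay with semisolid.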